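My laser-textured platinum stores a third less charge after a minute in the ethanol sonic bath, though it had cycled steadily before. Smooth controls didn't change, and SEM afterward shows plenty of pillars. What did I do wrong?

Most likely the sonication broke off part of the texture. Laser ablation leaves platinum pillars coated in loosely attached nanoparticles, which can supply much of the real surface area. Cavitation can strip those in a minute, and on heavily textured platinum-iridium it can also chip pieces several microns across off the pillars. Pure platinum may do the same, and your steady cycling suggests you lost more than loose debris. The pillars stay standing, so the SEM looks fine afterward. Your smooth controls had no such features to lose. It was a reasonable cleaning step to try.

Two reversible causes are worth excluding first. The texture may be holding air after drying, so dip it in ethanol and transfer it, still wet, through several changes of water into degassed electrolyte. Ethanol or dissolved mounting adhesive can also leave adsorbed residue, which is harder to clear from pores. For that, cycle in deaerated 0.5 M sulfuric acid between about 0.05 and 1.4 V versus RHE at 100 mV/s until the hydrogen peaks settle, usually within 20 to 50 cycles.

Then remeasure with your original electrolyte, window and scan rate. If the charge comes back, it was wetting or residue. If the curve keeps its shape but stays a third smaller, you have lost area. To confirm, image the same pillars on a spare before and after sonication, at about 5,000 times for missing pieces and 50,000 for a missing fuzzy coating. If you kept the ethanol, check it for dark sediment.

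Lost material won't come back with cleaning. You can retexture the electrode, or use it at its new value if that is stable. Next time, soak in ethanol for ten minutes without ultrasound, rinse gently in water, and store it wet.

If these are meant for implantation or stimulation, though, you want loose platinum removed beforehand. In that case, try a CO₂ snow jet, which removes some texture too but generally preserves more charge storage. Use the mildest setting that clears the particles on a spare, check that charge and surface stay stable through cycling, and design around that figure. If it is too low, try lower fluence with more passes to favor firmly attached texture.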